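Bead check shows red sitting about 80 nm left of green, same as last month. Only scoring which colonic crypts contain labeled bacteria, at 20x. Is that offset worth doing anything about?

No, you can leave it. An 80 nm offset is well below the resolution of a 20x objective, roughly 400 nm or more, and tiny beside a crypt tens of micrometers across, so it won't change which crypts you score as positive. A small, stable shift between colors is normal.

Log the value and carry on scoring. It would only be worth correcting if you moved to high-resolution colocalization or measured distances within individual bacteria.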